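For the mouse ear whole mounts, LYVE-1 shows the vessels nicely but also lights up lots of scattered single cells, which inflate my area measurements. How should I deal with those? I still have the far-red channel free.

Those are almost certainly LYVE-1-positive macrophages, which are normal in ear dermis, and a size filter will usually remove them from your existing images. In Fiji, threshold the LYVE-1 channel and run Analyze Particles with masks as the output. Start with a minimum area of about 500 µm², then adjust it after measuring some single cells and your smallest real vessel segments. Shape filters help less because these macrophages are often elongated.

Project only the slices containing vessels, and filter before any dilation or closing, so that cells don't merge with vessel walls. Check the masks against a few hand-traced fields from each group, then keep the settings fixed and erase any touching cells while blinded.

If the cells are too crowded for that, as in inflamed ears, I'd use far-red for podoplanin or VEGFR3 and measure LYVE-1 only within the double-positive tubes. Podoplanin also shows collecting vessels, which have little LYVE-1, so its total area isn't an equivalent measurement. PROX1 is good for confirming lymphatic identity, but its nuclear signal won't give you an outline.

You could instead stain the macrophages for F4/80 or CD68, which is the better choice if you also want to count them. In that case, subtract them slice by slice before projecting, or cells lying above and below a vessel will punch holes in your mask.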